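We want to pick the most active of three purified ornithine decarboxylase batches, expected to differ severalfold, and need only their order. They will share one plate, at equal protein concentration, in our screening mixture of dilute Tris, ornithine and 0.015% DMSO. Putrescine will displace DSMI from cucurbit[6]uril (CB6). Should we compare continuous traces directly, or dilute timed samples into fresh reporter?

Unequal loading is the usual concern in comparing batches, but you are matching protein.

You do have a solvent in large excess over the reporter, where weak binding can become serious competition. DMSO displaces DSMI from CB6, halving the signal at about 0.056%. At a routine 0.5%, so little window remains that matched controls can't help, hence the usual ceiling of about 0.005%.

At your level, expect to lose roughly a fifth of the signal. But you want only an order, and every well suffers the same modest loss. More putrescine still means less fluorescence, so the fastest batch still falls fastest. Use the continuous traces with your mixture as it is. Start the three batches together, compare early slopes across your usual replicates, and take the steepest.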